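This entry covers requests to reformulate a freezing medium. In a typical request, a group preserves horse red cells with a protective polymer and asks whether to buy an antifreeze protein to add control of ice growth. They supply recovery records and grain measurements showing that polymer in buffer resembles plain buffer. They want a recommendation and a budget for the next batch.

None of the grain measurements was made with cells in the sample. The polymer could already inhibit recrystallization in the real suspension, so the purchase might duplicate something the medium provides.

1. Prepare buffer and washed cells, each with and without the protective polymer dose. Cells without polymer reveal simple obstruction of ice growth.
2. Match hematocrits and bracket the production value, because activity at one density may not hold at another.
3. Splat at least three independent replicates and anneal at −8 °C for 20 minutes. Record G, the mean of the ten largest grains per field, to capture coarsening.
4. Calculate G(polymer + cells)/G(cells). A value clearly beneath both one and G(polymer)/G(buffer) reveals inhibition that the submitted data missed.
5. Verify with sucrose sandwiches, since cell-dependent inhibition is sparsely documented.
6. Budget for a protein pilot if the complete mixture is inactive at production density. If it is active, first check whether the protein adds anything. Base any bulk order on cell recovery, because smaller grains do not guarantee better survival.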